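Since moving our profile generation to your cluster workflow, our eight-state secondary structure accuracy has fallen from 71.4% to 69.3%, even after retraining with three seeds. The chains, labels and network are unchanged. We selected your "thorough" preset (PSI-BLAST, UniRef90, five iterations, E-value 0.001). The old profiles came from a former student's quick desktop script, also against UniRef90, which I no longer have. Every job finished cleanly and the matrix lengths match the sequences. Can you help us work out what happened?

My best bet is that five iterations is too many. Later rounds can blur the profile with distant relatives whose local structure differs, as well as unrelated or poorly aligned sequences, and a quick desktop script probably stopped sooner. I can't see your jobs, but I'd consider these causes in order:

- The profiles may have drifted or become too broad. Look for jumps in hit counts and unrelated families in late rounds. Try one or two iterations, tightening the inclusion threshold to 0.00001 if needed. Set -inclusion_ethresh explicitly, because -evalue controls reporting.
- The features may have changed. The ASCII matrix contains both log-odds scores and percentages, so check which block is read, its scaling, and whether any matrices are mostly zeros. Start with raw log-odds, since a sigmoid flattens strong scores.
- A hit limit may be excluding useful diversity. If counts cluster at a ceiling, raise -max_target_seqs to 5,000 or more.

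Early rounds and raw scores don't win in every setup, so test first. Rerun about 200 validation chains, saving each round's matrix with -out_ascii_pssm, -save_each_pssm and -save_pssm_after_last_round, and score each version with both your old and new networks if you have them. Better accuracy from earlier rounds points to drift or dilution, while a deficit at every round suggests features or other settings. Any surviving old matrices would make a useful comparison.

Then regenerate training and test profiles with the winning settings and retrain. Also try stacking rounds 1 and 2 as 40 features per residue, which preserves the signal from close relatives, and compare inputs and scaling on validation data across your three seeds. If the gap persists, try HHblits against UniRef30 or ProtT5 embeddings, which may well beat your original score.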